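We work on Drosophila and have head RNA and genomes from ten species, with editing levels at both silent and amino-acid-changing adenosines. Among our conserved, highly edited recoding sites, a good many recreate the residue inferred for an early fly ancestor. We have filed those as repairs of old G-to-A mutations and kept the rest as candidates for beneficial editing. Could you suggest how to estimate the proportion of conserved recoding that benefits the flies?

Your "repair" category rests entirely on an old residue, which tells you only that G once worked. A fly benefiting from two protein forms needs G to work too, while some of your other candidates may now be better off with G. Merge the lists and ask how many substitutions should have happened if each site simply favored one base.

Take one ancestor and one descendant at a time. Leave that descendant out of conservation filtering and editing calls, or you will lose the very sites that became G. Accept ancestral editing when two other species show it, at least one from that ancestor's clade, and use their mean level.

Above 10% editing, call the recoding count N and the silent count S. Below 5%, call them Nw and Sw. Suppose that weak sites favor A and that selection removes strong unwanted editing at least as well as weak. Then no more than NA = S × Nw/Sw strong sites favor A, leaving at least NG = N − NA favoring G.

From ancestral adenosines retained in two other species, obtain the path's nonsynonymous and synonymous A-to-G rates, RN and RS. Your null predicts at least NA × RN + NG × RS replacements.

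Simulate this many times, sampling all editing and substitution rates from normal distributions with binomial variances, then NA and both replacement counts from Poisson distributions. P is the proportion of totals at or below your observed count. For your adaptive estimate, remove a never-substituting portion of N until the median matches that count. This won't identify individual sites.

The evidence is contested in cephalopods and cannot be assumed for flies. Change the species set and the calling rule separately, then the tree and cutoffs. Recalculate backgrounds inside edited genes, over 200 bases from recoding sites, since those genes may evolve slowly. Don't count overlapping paths as replicates, and expect little power if your sites are few or your branches short.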